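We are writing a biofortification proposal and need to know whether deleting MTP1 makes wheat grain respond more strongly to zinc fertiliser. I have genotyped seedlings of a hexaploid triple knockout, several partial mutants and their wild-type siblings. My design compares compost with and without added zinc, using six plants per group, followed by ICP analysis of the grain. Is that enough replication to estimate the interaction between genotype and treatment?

No amount of replication will help, because you should expect no knockout grain in either treatment. These plants cannot buffer zinc in their nodes, and unamended compost already delivers enough to cause male and female sterility. Even soil at 20 mg/kg, half the compost level, gives no selfed seed. Build the experiment on a much lower baseline.

First, wash the seedlings' roots entirely free of compost and set all genotypes in sand and perlite, mixed 1:1 by volume.

Second, feed three times weekly to maturity with 0.005 µM ZnSO₄ in a background of 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES, pH 5.8.

Third, pilot rising zinc doses to find where fertility ends. Intermediate doses are untested, and support for the rescue comes from one cultivar, with medium and zinc changed together. Keeping your medium constant will isolate the zinc effect.

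Fourth, look for black iodine staining of pollen just before anthesis. Short anthers and starchless pollen warn of excess zinc. Do not rely on Alexander stain, which also reddens partly filled, dead pollen. Where fertility falters, measure anther zinc before adjusting anything. About 90 mg/kg is normal for compost controls, while values above roughly 230 mg/kg accompany sterility.

Then estimate your interaction across the doses that permit grain. Include partial mutants retaining only A-genome function or one B-genome allele, since they may approach double the control grain zinc, though only when supplemented. Use any compost-grown knockouts for height, pollen viability, and node and floral zinc.

Maintain fertile stocks with one functional allele, and budget at least 30 progeny to genotype per replacement knockout.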